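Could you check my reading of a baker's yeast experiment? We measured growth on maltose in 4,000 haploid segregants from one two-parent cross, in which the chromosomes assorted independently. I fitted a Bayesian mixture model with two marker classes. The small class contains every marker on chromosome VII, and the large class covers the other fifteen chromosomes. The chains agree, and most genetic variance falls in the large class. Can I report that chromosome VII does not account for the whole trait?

Variance appears outside a chosen class when real loci lie there, or when outside markers in linkage disequilibrium with inside causal variants absorb their effects. The second route needs correlated markers on both sides of the class boundary, as when scattered genes are annotated. Your class is an entire, independently assorting chromosome, so with this many segregants the other chromosomes offer no useful substitutes.

Go ahead with your reading. Report each class's variance share with its credible interval, and conclude that loci on other chromosomes contribute to growth on maltose.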